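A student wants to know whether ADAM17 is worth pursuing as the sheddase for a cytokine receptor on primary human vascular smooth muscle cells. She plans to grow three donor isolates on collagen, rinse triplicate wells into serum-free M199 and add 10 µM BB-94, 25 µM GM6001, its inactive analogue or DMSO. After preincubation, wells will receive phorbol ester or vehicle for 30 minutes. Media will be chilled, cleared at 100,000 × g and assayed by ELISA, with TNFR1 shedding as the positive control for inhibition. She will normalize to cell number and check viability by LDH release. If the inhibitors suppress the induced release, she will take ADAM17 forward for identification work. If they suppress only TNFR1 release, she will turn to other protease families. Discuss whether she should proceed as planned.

The inhibitors are my starting point, because BB-94 and GM6001 bind the catalytic zinc of many metalloproteases, including ADAM10 and the matrix metalloproteinases. Suppression therefore cannot identify ADAM17. However, she only wants to know whether identification work is justified, and broad inhibition suits that question. Both concentrations should comfortably block ADAM17, especially without serum to bind the compounds, while the inactive analogue and DMSO cover scaffold and solvent effects.

Phorbol ester does more than stimulate shedding. It can make smooth muscle cells contract, release vesicles and internalize receptors. Vesicles carrying intact receptor could register in the ELISA, but the 100,000 × g spin should remove most of them, and LDH will reveal membrane damage. Thirty minutes leaves little time to produce a soluble splice variant. Internalization could shrink the signal, but both of her decisions presuppose measurable induced release, so a flat response would be recognizably inconclusive.

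I also wonder about the medium and the coating. Rinsing into serum-free M199 can itself provoke some shedding through mechanical stress or the nucleotides in the medium, but the vehicle wells share that background. Collagen can alter metalloproteinase activity and might retain some released protein. It is the same in every well, though, and brief inhibition is unlikely to change the matrix enough to mimic reduced cleavage.

Could the inhibitors carry over and disturb the ELISA? Antibody capture does not generally need zinc, and washing removes the compounds before the detection enzyme arrives. Could they instead fail in these cells and wrongly send her elsewhere? TNFR1 addresses this directly, since its suppression would show that a known ADAM17 substrate was protected under the same conditions.

I am fairly confident that none of these risks threatens the limited decision she is making, and she should proceed as planned. Suppressed release would make ADAM17 a reasonable candidate, while suppression of TNFR1 alone would leave little risk in turning to other protease families to explain the induced release.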